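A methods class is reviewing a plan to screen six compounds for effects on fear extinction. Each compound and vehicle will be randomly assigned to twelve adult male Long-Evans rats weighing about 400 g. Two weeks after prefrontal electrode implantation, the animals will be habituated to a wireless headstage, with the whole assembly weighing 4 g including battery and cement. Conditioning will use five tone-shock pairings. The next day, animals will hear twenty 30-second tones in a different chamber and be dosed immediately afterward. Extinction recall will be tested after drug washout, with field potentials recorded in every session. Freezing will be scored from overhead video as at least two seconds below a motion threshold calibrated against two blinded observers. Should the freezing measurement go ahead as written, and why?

The main question is whether low motion on video will represent freezing equally well across groups.

A compound could cause sedation or hyperactivity and so mimic a change in fear. Here, however, dosing follows extinction training and recall is tested after washout, so no scored session takes place under acute drug action.

The headstage could restrict movement, but 4 g on a 400 g rat is 4/400, or 1% of body weight. The animals have two weeks to recover and are habituated to it, and every group carries the same load. Because it is wireless, there is also no swinging cable to register as motion while the rat is still.

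A motion threshold could confuse freezing with quiet rest, particularly late in a session of twenty tones. That is a real limitation of video scoring, but the threshold is calibrated against blinded observers, who can distinguish a tense posture from lying down, and the two-second minimum excludes brief pauses. Any resting during extinction training also precedes dosing, so randomization should spread it across groups.

Different chambers could give different image contrast and hence different motion values. The treatment comparison, though, is between groups in the same recall test, so a chamber difference would not masquerade as a compound effect. Finally, fear can be expressed as darting instead of freezing, but freezing is ordinarily the dominant response of adult male rats to this kind of conditioning.

The freezing measurement should go ahead as written. It can be expected, with high confidence, to give a valid comparison of extinction recall, because the dosing schedule, light wireless assembly and blinded calibration already address the plausible sources of bias.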